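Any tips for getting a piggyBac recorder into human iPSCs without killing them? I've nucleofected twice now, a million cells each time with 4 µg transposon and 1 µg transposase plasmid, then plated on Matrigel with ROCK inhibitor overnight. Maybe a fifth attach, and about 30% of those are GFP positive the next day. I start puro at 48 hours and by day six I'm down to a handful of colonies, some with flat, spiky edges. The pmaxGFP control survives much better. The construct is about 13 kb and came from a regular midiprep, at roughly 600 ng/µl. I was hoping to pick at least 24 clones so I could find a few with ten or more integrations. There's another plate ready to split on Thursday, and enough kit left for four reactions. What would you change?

I'd suspect DNA toxicity first, given the large construct and regular midiprep. Make endotoxin-free preps of both plasmids at 1 µg/µl or more.

On Thursday, use cells at 70% confluence, pretreated with ROCK inhibitor for an hour. Try two reactions with 2 µg transposon and two with 4 µg, keeping your 4:1 ratio, since less DNA may cost you copies. Plate densely, with CloneR2 or CEPT if available.

Delay puro until day four, using the lowest dose that kills untransfected cells. Spiky edges often reflect ROCK inhibitor or sparse growth, so judge them after recovery.

Expand the pool, sort the brightest cells after two weeks, then clone and check copy number by ddPCR and karyotype. If survival stays poor, try Lipofectamine Stem.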